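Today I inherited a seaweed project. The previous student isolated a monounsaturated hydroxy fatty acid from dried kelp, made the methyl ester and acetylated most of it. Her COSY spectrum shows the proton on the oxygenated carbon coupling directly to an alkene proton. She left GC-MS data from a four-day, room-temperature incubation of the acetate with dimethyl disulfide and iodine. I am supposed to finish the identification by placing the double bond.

An acetate next to an alkene is mostly displaced by this reagent, leaving an unsaturated chain with one methylthio group at either end of the allylic unit. Her main products should therefore be two isomeric thioethers, 12 mass units lighter than the acetate. Tris(methylthio) material, 94 heavier than those, should still be only about a quarter. My usual search for the parent plus 94 would miss both.

I'll examine successive scans, since the isomers overlap, and find the sulfur-containing cleavage ion of each. Taking away 86 gives the masses of the two groups flanking the three-carbon unit. The tris fragments should agree, at 60 plus each group.

To orient the unit, I'll hydrogenate unhydrolyzed spare ester over Adams' catalyst, acetylate it and read the oxygen position from alpha cleavage. The remaining two carbons held the double bond.

Her leftover alcohol offers a cross-check, as it should give mostly the ordinary bis(methylthio) adduct within a day. I must skip acid hydrolysis afterward, or I'll be back to mostly thioethers. The yields are thinly documented, so I'll check our own peak areas.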